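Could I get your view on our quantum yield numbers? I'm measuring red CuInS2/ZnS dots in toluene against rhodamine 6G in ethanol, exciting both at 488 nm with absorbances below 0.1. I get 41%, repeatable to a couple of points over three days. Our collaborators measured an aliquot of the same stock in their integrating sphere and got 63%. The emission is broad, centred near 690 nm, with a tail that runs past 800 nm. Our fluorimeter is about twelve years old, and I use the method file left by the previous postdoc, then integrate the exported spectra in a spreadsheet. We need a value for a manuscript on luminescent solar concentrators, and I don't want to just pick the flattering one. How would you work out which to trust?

I'd provisionally favour the sphere, and check your emission correction first. Typical photomultipliers lose sensitivity steeply towards 800 nm, so an uncorrected spectrum undercounts your dots relative to rhodamine. That could explain the whole gap and would be perfectly repeatable.

Open the method file and see whether correction is enabled, what range it covers, and whether the exported column is the corrected signal. Then overlay your spectrum on your collaborators' corrected one, normalised at the peak. If yours falls away faster in the red, you've probably found it. The fix is a fresh correction curve from a calibrated lamp or emission standards. If your scan or detector stops before the tail reaches baseline, you need a longer scan or another instrument.

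Next, check the spreadsheet. The squared refractive index ratio for toluene against ethanol multiplies your result by about 1.21, so if it's missing, 41% becomes nearly 50%. Use about 0.95 for rhodamine 6G, subtract blanks, and keep the slits identical. Check the absorbance baseline too, since an offset of 0.005 on 0.05 is a 10% error.

Ask your collaborators for their excitation wavelength, concentration, blank, reabsorption correction and result on a known standard. Dilution can strip ligands and really lower the yield, so the cleanest comparison is the same cuvette on both instruments, on the same day, at 488 nm.

For an independent check, measure a red standard such as oxazine 170 on both instruments. If only yours reads low against rhodamine, that points to your setup, though changing excitation wavelength also requires an excitation correction.

If the corrected values agree within about 10% relative, report the sphere value with its uncertainty and cite yours as confirmation. If your instrument can't cover the tail, use the validated sphere value alone. For the concentrator, also measure the dots in the final matrix, where the yield may differ.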